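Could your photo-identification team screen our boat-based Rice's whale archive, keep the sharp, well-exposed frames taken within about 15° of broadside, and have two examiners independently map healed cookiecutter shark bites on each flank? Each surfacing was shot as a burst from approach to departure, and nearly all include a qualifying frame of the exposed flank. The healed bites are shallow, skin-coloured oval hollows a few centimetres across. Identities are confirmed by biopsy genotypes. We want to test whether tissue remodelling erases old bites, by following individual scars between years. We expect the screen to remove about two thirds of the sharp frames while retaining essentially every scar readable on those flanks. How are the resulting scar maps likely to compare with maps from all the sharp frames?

Genotypes secure the identities, two examiners limit individual scoring errors, and nearly every surfacing supplies a qualifying frame. Coverage of flanks should therefore survive the screen. Whether coverage of scars survives depends on what makes a scar visible.

A healed bite is the same colour as the surrounding skin, so the camera records it only through shading or a distorted reflection on the wet surface. Both depend on the angles between light, skin and camera. Broadside viewing minimises foreshortening, which suits pigment marks, but it does not necessarily reveal shallow relief. A hollow can be invisible in a sharp, evenly exposed broadside frame and obvious moments later, when the whale rolls or the sheen crosses it. The exposure criterion may also reject the glinting frames that show it best.

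Oblique frames do lose some resolution, but even at 45° from broadside a scar retains about 70% of its length in the image. Many should remain readable. The discarded two thirds of each burst therefore contain different opportunities for detection and cannot be treated as duplicates. Agreement between examiners would not expose the loss, because both would miss the same invisible hollows.

This matters directly for the hypothesis. A scar favourably lit in one year and flatly lit in the next would appear to have been erased. A scar that had merely become shallower would be especially easy to misclassify.

The screened maps are thus likely to contain fewer scars than the full maps and to show more false disappearances, although the size of the shortfall is unmeasured. The examiners should map from all sharp frames in each burst, using the broadside frame as the positional template. A scar should be scored as erased only when later frames show its site under lighting that reveals comparably shallow relief, and otherwise as unassessable.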